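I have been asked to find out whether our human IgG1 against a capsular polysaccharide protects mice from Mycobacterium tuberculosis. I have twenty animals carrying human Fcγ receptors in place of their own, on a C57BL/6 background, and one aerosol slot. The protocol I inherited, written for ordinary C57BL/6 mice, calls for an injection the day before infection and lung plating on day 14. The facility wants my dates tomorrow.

What will my controls be carrying on day 14? I cannot assume the wild-type figure just because the background is shared. Even untreated, FcγR-humanized mice can have fewer lung bacteria at two weeks, catching up by about four. Nobody knows why, but low controls could leave my antibody little room to show an effect.

With only one harvest, I will book day 21. The longer wait needs a second dose, so I will give 50 μg intraperitoneally on days −1 and 10, with ten mice receiving the antibody and ten an isotype control. A response against human IgG takes about four to five weeks to build, so I should finish ahead of it. I will save baseline and terminal sera to check.

Are ten enough? For 80% power I need about 16 × (SD/difference)² per group, in log10 CFU, so ten can detect a difference of roughly 1.3 SD. That SD has to come from the humanized line.

Day 21 is a default resting on limited evidence. Before believing a negative result, I will confirm that my controls were far enough above the detection limit for the expected drop to show.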